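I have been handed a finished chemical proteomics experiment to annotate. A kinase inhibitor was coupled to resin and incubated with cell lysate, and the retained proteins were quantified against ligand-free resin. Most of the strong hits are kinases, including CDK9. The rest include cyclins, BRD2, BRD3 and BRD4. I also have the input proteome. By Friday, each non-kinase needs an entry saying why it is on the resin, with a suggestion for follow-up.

The usual approach is to match each non-kinase to a captured kinase, which would make BRD4 a passenger of CDK9. That undercounts direct targets, because kinase inhibitors can also occupy bromodomain acetyl-lysine pockets, even without a recognizable acetyl-lysine mimic. Broad-spectrum resins capture CDK9 regardless, so finding it settles little.

First I will look up the ligand. VI16743 and linkable SB203580 enrich all three BET proteins, as do bisindolylmaleimide X, CTx0294885 and linkable dasatinib more weakly. That evidence is enrichment alone, whereas LY294002 has competition and mutagenesis behind it.

My best clue is BRD2 and BRD3. Neither has the C-terminal motif that BRD4 uses to recruit CDK9-cyclin T, yet both are here. Had they been detectable in the input but unenriched, the passenger explanation would have been reasonable.

I will keep ligand-free resin as my background. A kinase-inactive analogue might still bind bromodomains, and subtracting its hits could erase real targets.

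So all three get the entry "putative direct binder, probably through its bromodomains; indirect capture not excluded."

For follow-up, I need separate dose series of free ligand, a BET bromodomain inhibitor, and either MgATP or a selective CDK9 inhibitor. Free ligand only establishes specificity, since partners leave with their targets. If the BET inhibitor removes these proteins and they stay when CDK9 is displaced, that supports direct binding. If one follows CDK9 under kinase-selective competition, I will revise it to indirect.

For affinity, I will correct for depletion by repeating the pulldown on the vehicle control's flow-through. For each protein, apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

Finally, I will confirm the site with BRD4 Y97A for the first bromodomain and Y390A for the second. If the resin binds both domains, I should expect a competitor selective for one to look misleadingly weak.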